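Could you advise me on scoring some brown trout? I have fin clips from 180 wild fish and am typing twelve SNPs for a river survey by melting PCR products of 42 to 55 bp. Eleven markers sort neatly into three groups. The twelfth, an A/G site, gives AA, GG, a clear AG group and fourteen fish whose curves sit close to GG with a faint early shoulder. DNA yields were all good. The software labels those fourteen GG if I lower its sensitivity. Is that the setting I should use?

Leave those fourteen uncalled, because they may be heterozygotes. If their A chromosome carries another variant beneath a primer, it can start amplifying late and never catch up. Even a 5' mismatch may do this by weakening annealing to the original DNA.

The shoulder comes from heteroduplexes, whose expected share is 2p(1-p), where p is one allele's fraction of the product. Balanced alleles give 50%, but a 90:10 split gives only 18%. Lowering the sensitivity would hide your warning.

First rerun the fourteen to exclude loading errors. If the shape persists, use outside primers to sequence about 500 bp around the SNP in one odd fish, one clear AG and one homozygote. Your short product would only give back your own primer sequences. Inspect every base of both binding sites. Evidence for the 5' effect is limited, so let these reads test the explanation.

If either site varies, replace the marker. If you cannot spare it, genotype by sequencing, or move the primer and revalidate. For retained markers, run replicates and sequence fish from every group, including apparent homozygotes, since complete dropout looks normal.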